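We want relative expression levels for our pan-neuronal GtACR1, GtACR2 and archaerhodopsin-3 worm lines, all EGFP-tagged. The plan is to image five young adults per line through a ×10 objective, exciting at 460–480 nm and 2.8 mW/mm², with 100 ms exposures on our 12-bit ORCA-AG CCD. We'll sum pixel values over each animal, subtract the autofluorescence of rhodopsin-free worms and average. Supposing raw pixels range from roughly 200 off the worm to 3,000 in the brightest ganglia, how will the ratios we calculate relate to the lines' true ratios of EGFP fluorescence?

A ratio of summed pixel values tracks a ratio of fluorescence if the detector responds linearly and additive backgrounds are removed, so those are the two points to examine.

Saturation would clip the brightest ganglia and pull the ratios towards one. A 12-bit camera, however, reads up to 4,095, and the brightest pixels here reach about 3,000, roughly three quarters of full scale. A scientific CCD is normally linear to within a percent or a few over that range, whereas distorting a fold difference appreciably would require substantial signal loss. The EGFP itself is also far from saturation: 2.8 mW/mm² is only 0.28 W/cm², orders of magnitude below the intensity required, and a 100 ms exposure causes negligible bleaching.

The baseline of about 200 counts matters more in principle, because summing it over a whole animal can rival the neuronal signal. Left in, it would compress the ratios. But the rhodopsin-free worms carry the same camera offset and background, so subtracting their sum removes these along with autofluorescence. What remains depends on differences in outlined area. A 5% area mismatch, for example, leaves an error equivalent to about 10 counts per pixel, which matters only if a line averages just a few tens of counts above the controls. Among similarly sized young adults this should mostly add modest scatter, and subtracting the off-worm level from each image before summing removes the baseline part of it.

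The calculated ratios should therefore approximate the true ratios of EGFP fluorescence, with no appreciable systematic compression or inflation. With the same settings throughout, excitation intensity, collection efficiency and camera gain cancel, so a line with twice the EGFP fluorescence should read about twice as high. The result is a fair relative measure of total tagged protein, including any that has not reached the plasma membrane.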